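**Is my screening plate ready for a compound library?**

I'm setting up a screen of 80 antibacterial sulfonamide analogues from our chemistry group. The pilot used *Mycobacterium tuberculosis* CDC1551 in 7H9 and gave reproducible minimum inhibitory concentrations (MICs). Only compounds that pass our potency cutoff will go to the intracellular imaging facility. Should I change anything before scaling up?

**Best answer:** Yes, add vitamin B12 conditions and a second strain. Your bacteria carry a defective version of one methionine synthase, MetH, and survive on the other, MetE. Inside host cells they probably encounter B12, which turns MetE down. Folate then gets stuck as methylfolate, and sulfonamide MICs can fall by an order of magnitude or more. Plain 7H9 has no B12, so your cutoff could reject compounds active in cells.

Screen in broth alone, broth with B12, and broth with B12 and 1 mM L-methionine. Use sulfamethoxazole to set the B12 level first, starting from 1 µM light-protected cyanocobalamin and increasing until the MIC plateaus. Check that compound-free wells grow in all three, or B12-induced starvation could make everything look like a hit.

Report the fold shift as the plain MIC over the B12 MIC. If it holds up with methionine, more than starvation is probably involved.

Run MetH-intact H37Rv identically, because CDC1551 with B12 can flatter your library. The evidence comes from few strains, so verify hits against both in macrophages.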